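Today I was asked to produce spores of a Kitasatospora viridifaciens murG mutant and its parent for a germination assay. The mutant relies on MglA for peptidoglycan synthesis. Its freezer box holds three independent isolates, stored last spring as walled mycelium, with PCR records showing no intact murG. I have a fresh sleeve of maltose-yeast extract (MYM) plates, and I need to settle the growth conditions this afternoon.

I would normally use MYM, whose flaw is that newly made murG deletions can be unrecoverable on it, even with MglA present. If I were constructing this strain, I would select on high-sucrose L-phase medium (LPMA) and switch afterwards.

But my isolates are already established and verified, so that hurdle is behind them. Such mutants grow and sporulate normally on MYM, while prolonged sucrose exposure could select wall-free variants. I will streak all three and the parent on MYM at 30°C and check for spores in about a week.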